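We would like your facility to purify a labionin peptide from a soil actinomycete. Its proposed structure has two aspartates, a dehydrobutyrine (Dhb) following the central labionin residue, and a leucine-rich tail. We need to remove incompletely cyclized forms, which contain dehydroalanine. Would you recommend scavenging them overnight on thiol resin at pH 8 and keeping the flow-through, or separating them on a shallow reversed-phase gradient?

Scavenging works only if the wanted molecule ignores the resin, and yours carries a normally slow-reacting group built into a ring. Such a group cannot be assumed to keep its open-chain behaviour. The ring may force it into a shape from which reaction is easier, outweighing any shelter it provides.

Should that apply to your Dhb, the resin would capture finished peptide along with the impurities. You would lose product and might decide that the organism cyclizes poorly.

In the one scaffold for which this is known, labionin strongly activates that Dhb toward β-mercaptoethanol despite the quaternary carbon beside it, probably by local distortion. Most of the cyclized peptide reacts within five hours, while the linear form shows no reaction. With a different peptide and an immobilised thiol, loss is only a suspicion, but we would choose the gradient.

We would identify the labionin fraction by hydrolysis, derivatisation and LC-MS. If you want resin for later batches, we can then treat 10 µM of that verified material with 10 mM β-mercaptoethanol in 20 mM Tris, pH 8.0, at 37 °C. Activation should appear as one +78.01 Da adduct growing between one and five hours. Before committing a batch, we would also measure overnight recovery from a small portion of the resin itself.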